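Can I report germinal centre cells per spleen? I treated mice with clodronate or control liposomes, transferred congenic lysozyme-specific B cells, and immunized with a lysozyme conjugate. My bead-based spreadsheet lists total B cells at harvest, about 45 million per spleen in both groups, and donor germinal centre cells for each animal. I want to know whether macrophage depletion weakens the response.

Yes, you can. Counts mislead when clodronate shrinks the whole B cell pool, making general loss resemble failed priming. In that case, you would divide each donor subset by total B cells in the same spleen and report the loss separately. Your groups both have about 45 million B cells, so there is no loss to correct for. Compare log-transformed germinal centre counts and plot one point per mouse. Labs differ on whether clodronate reduces the pool, so check the totals again whenever you repeat the experiment.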